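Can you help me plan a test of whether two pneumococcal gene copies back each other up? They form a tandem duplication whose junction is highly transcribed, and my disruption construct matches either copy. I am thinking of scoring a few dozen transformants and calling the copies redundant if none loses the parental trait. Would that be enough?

No, because all of them could be first-copy knockouts with the trait intact. That happens at pneumococcal patA, though the uneven recovery remains unexplained and may not apply to your locus.

Start by running copy-specific and junction PCRs on the parent and a dozen clones from several transformations. Keep single insertions that retain the duplication. If one knockout is missing, try a position-specific homology arm, which may not succeed, or probe the second copy indirectly with promoter reporters. Call the copies redundant only when both mapped knockouts keep the trait.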